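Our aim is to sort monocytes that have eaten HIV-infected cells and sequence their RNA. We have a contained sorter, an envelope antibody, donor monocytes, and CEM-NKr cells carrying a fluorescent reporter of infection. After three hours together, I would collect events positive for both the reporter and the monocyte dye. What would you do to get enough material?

Switch to infected primary CD4+ T cells before scaling up. The line seems too bulky for monocytes to enclose, so your gate might collect mostly attached pairs and background. Primary cells are smaller, and 10–40% infection suffices.

Mix one antibody-coated target with three monocytes, keep your incubation, and sort double-positive events lacking surface CD3. Not every laboratory has trouble with the line, so first do a small sort with each target, including irrelevant-antibody controls, and confirm under a microscope that whole cells are inside.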